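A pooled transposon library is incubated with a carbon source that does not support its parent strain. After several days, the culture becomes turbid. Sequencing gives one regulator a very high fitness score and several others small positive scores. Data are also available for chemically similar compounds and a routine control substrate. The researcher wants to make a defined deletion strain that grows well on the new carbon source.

Question 1. Does the highest score show that one deletion will be enough?

It does not. The score approximates log2(final abundance/initial abundance), with a typical gene set to zero. When almost nothing else divides, a poor grower wins by an enormous margin. Because each mutant has one disruption, the winner may still have part of its pathway shut off by another repressor.

Question 2. How can that other repressor be found?

Consider every regulator with fitness above 1 and a t-score above 4 on the target. Prefer those that score strongly on similar compounds but not on the control. Then inspect adjacent operons for negatively scoring catabolic genes, favoring steps that complement those controlled by the winner.

Question 3. Which strains should be made first, and how are they judged?

Make both in-frame singles and their double at once, because a partner that does nothing alone may still matter in combination. Compare lag, rate, and final density with the parent in replicate on the target and related compounds. It is unknown how often such pairs help, so retain a single that performs equally well.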